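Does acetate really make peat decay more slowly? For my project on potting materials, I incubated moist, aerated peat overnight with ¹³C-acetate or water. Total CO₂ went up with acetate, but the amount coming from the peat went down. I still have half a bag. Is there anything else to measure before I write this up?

Best answer: Yes, repeat it with ¹⁵N pool dilution alongside. Your microbes might be burning acetate while mining peat for nitrogen, so CO₂ could point the wrong way.

Give spare jars of both treatments about 3 mg N/kg as highly enriched ¹⁵NH₄Cl. Take KCl extracts at 0, 4 and 24 hours for ammonium-N (M) and its ¹⁵N atom% excess (E). Across time t, [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ) gives gross mineralisation.

If acetate raises that while lowering peat respiration, write "decoupled" and drop "slower decay". The evidence comes from one forest soil, so peat needs this check.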